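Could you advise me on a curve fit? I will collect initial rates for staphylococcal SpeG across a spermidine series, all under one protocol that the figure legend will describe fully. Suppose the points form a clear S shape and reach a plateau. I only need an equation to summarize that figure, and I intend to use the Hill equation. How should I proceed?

An S-shaped plot arises when rate climbs more steeply over the middle of a substrate range than simple saturation allows. With S. aureus SpeG, that shape can depend on the assay. Combining polyamine pre-incubation with detergent, cooler incubation, less enzyme and more acetyl-CoA makes spermine curves hyperbolic and lifts apparent efficiency over a thousandfold, although the change responsible is not known. This matters when someone presents one assay's constants as permanent features of the protein.

Your substrate, however, is spermidine, whose curves stay cooperative under both that protocol and the warm assay started with untreated enzyme. The degree of cooperativity differs, but you are only describing your own curve under stated conditions. You need no additional experiment to choose its equation.

Fit v = Vmax × S^h / (K^h + S^h), where S is spermidine concentration, K is the half-saturating concentration and h is the Hill coefficient. Inspect the residuals beside those of a Michaelis–Menten fit, give uncertainties, and keep the order of addition in the legend. Go ahead with the Hill fit.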